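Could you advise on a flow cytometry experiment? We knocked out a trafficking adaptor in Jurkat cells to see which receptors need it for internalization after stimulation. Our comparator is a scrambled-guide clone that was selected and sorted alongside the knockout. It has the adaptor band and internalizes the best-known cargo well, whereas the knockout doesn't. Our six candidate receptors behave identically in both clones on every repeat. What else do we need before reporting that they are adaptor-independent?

Thaw the Jurkat cells you started from, because you most need to know whether your scrambled clone has as much adaptor as they do. A clone can emerge from Cas9 selection with much less of a protein and still perform its best-known job. Your classic cargo may capture what little adaptor there is, leaving weaker binders unserved in both clones. Repeating the assay cannot expose that. Here is the order I would work in.

1. Stimulate the parental cells, several scrambled clones and the knockout side by side. Blot them together with full, half, quarter and eighth loads of parental lysate, plus loading and activation markers. Keep the exposure unsaturated and read each clone's level from that curve.

2. Rerun the assay with the parental cells and any clones close to them. Your present clone, if low, is useful only for finding very sensitive cargo.

3. Express uptake as internalized/(internalized + remaining surface) signal after background subtraction, so that receptor abundance doesn't masquerade as trafficking.

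4. Add several other established cargoes and confirm them by microscopy. Your one positive cannot validate six negatives.

5. Put an inducible adaptor into the knockout and titrate it up to the parental amount. If the parent internalizes a candidate faster than either clone, this tells you whether adaptor dose or another clonal change is responsible. Separately, deplete the adaptor acutely in parental cells, since long culture may let another route take over.

6. Call the receptors largely independent under your conditions if the null holds with a parental-level control, the known cargoes respond and acute depletion agrees. If the level stays low or unknown, write: "Uptake was indistinguishable between these clones, but a contribution at normal adaptor abundance has not been ruled out."

Your clone may be fine. The evidence for this problem is limited, and even a low band wouldn't prove that it caused your result. The blot and titration will tell you.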